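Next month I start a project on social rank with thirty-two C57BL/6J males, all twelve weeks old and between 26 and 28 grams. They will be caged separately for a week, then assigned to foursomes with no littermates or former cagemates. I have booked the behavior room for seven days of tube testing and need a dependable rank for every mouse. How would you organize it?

Book about six more days, and spend them on home-cage encounters before the tournaments. With tube contact alone, expect ranks to be crossing still on day seven, probably because the mice have had no territory to contest.

Keep them singly housed. Within each foursome, have every male visit every other male's cage for 30 to 60 minutes under dim red light, making twelve sessions.

From video, total the time each spends escaping, avoiding, curled up or fending upright. Compute his time divided by both opponents' combined time. Larger fractions forecast lower rank, while attack counts and your small weight differences are unlikely to help.

Then use your seven days, with two round robins daily and the order reversed in the second. Plot Elo ratings, and test rank stability and repeated wins against random contests. Accept ranks only after four unchanged round robins.

Not every lab sees this pattern, so check it in yours. Giving some foursomes only tube tests on a matched timetable will show whether the encounters help.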